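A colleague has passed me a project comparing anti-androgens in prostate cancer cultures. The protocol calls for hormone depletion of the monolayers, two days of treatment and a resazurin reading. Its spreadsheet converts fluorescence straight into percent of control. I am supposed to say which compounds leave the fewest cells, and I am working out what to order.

I need a DNA assay first, because that spreadsheet assumes treated and untreated cells reduce dye equally fast. Abiraterone acetate and enzalutamide can break that assumption. Wells can get brighter with dose although DNA and ATP are unchanged or a little lower, so I could end up ranking an inhibitor as a stimulant.

I will therefore rank on DNA, with resazurin and ATP in parallel wells at each concentration. To find the linear range, I will start from 3% reagent for two hours. I want vehicle in both complete and stripped serum, with the stripped one as my reference, since depletion itself lowers all three readouts. Drug-and-dye blanks go in too, though they cannot reveal a change inside cells.

The spreadsheet needs a new column, R, for blank-corrected fluorescence as a fraction of vehicle divided by the same fraction for DNA. The dye overstates cell number by 100 × (R − 1) percent. Few lines have been checked for this behaviour, so I will estimate R for each compound over independent repeats.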